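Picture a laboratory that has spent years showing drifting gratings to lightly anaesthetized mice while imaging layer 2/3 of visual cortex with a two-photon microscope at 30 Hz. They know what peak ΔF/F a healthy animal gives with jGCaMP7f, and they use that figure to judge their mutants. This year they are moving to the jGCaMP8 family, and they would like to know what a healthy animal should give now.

A grating drives a train of spikes, and the microscope glances at each cell once every 33 ms. With a fast-decaying indicator, the peak often falls between glances, and probably less signal builds up across the train.

So although jGCaMP8f, 8m and 8s all beat jGCaMP7f on single spikes, you cannot scale by that. For 2 s gratings at 30 Hz, multiply your old benchmark by about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m or 1.9 for jGCaMP8s. With jGCaMP8f, a benchmark of 100% becomes about 40%. Shave off just a little, and you will call healthy mice impaired.

Keep the analysis unchanged, identify responsive cells by ANOVA at P < 0.01 with no inherited amplitude floor, and take normal limits from per-animal scores of healthy controls expressing the new indicator. You need those controls because the evidence behind these ratios is thin and gives only a centre. And if you change the frame rate, stimulus or preparation, measure the ratio again with both indicators under your own conditions.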